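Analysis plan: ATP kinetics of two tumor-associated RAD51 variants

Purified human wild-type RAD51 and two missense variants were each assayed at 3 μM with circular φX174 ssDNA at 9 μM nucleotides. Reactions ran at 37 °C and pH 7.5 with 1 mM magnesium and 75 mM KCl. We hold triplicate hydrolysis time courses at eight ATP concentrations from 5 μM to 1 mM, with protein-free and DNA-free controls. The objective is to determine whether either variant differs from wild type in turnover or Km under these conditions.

**Design check.** RAD51 comparisons can mislead when ssDNA is in large excess, because wild-type activity declines beyond its optimum and may approach that of a slower variant. Here the ratio is 9/3, or 3 nucleotides per protomer, with the type of DNA and buffer for which that ratio is near optimal. There is no excess to conceal a difference, so the existing data will receive a standard kinetic analysis.

**Initial rates.** We will convert each signal to the concentration of ATP hydrolyzed, subtract the matching protein-free blank and take the slope of the early linear region. The lowest ATP concentrations will be checked most closely for substrate depletion.

**Model.** Each replicate series will be fitted by nonlinear regression to v = kcat[E][ATP]/(Km + [ATP]), with [E] set to 3 μM protomers. We will inspect residuals for systematic departures. If a fitted Km is comparable to the protein concentration, we will account for enzyme-bound ATP or label the estimate as apparent.

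**Comparisons.** For kcat, Km and kcat/Km, we will report each variant's ratio to wild type with a 95% confidence interval. All stocks must have been quantified in the same way, because concentration errors pass directly into kcat. Replicates from a single preparation will be identified as technical replicates.

**Basal activity.** DNA-free rates will appear in absolute units beside the stimulated rates and fold stimulation.

**Interpretation.** A clearly reduced kcat will be read as slower turnover under the stated conditions. Ratios close to one with narrow intervals will be accepted as similar ATP kinetics, while wide intervals will be called inconclusive. The report will state the DNA-to-protein ratio and make no claim about DNA affinity or strand exchange, which these measurements do not address.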